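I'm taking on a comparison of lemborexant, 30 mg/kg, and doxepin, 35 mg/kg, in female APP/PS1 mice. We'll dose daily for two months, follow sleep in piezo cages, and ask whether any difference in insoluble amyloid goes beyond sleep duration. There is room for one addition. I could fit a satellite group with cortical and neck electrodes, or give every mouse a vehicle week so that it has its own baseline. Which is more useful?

The argument assumes that a derived number means the same thing in both arms. It won't if one arm has more of some other quantity that pushes the number up. Calcium imaging has this problem: estimates of how strongly activity spreads can climb with the number of neurons recorded, so better-sampled animals seem to have different brain dynamics.

What would be my neuron count? Presumably it's motionless waking, since the cages judge sleep by movement and breathing. If doxepin produces more of that, its sleep gain will be padded. The arms could look level while lemborexant delivered more sleep, and I'd discard the simplest explanation for an amyloid difference.

Piezo's overestimate does appear to be worse under doxepin, probably for this reason, and worse in the dark phase. A vehicle week can't subtract an error that arrives with the drug, so I'll take the electrodes. The satellite mice will have simultaneous EEG/EMG and piezo recording under vehicle and both drugs, on the main study's doses and schedule. I'll summarise each lighting phase separately and compare the drugs head to head on total and NREM sleep. Unless that confirms a close match, I'll write "similar piezo estimates" and leave duration open.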